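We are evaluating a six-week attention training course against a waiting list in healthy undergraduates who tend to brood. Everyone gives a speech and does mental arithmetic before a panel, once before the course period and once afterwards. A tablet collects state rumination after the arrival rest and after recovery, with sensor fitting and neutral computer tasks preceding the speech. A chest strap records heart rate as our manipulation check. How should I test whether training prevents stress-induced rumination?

First establish that the waiting-list group still has a response to prevent. At a second exposure, reliable increases over an arrival baseline can shrink to a few percent. Heart rate may climb anyway, so the strap cannot confirm induction.

Keep your two ratings, with matched rests, and add one immediately before the stress task. Scores can sink during the preliminaries, so ending below the arrival score, as about a third of brooders reliably may, does not demonstrate relief.

For each arm, visit and baseline, compute (post − pre) / (SD × √(2 × (1 − r))), using the baseline standard deviation and scale reliability r. Hold the denominator constant across visits. Count values above 1.96, below −1.96 and in between separately. Error alone puts about 2.5% in each tail.

If controls show near-chance increases and no mean rise against both baselines at follow-up, that session says little about prevention. If enrollment has not begun, prefer a single stress session after training. These expectations rest on limited evidence, so pilot both exposures if you keep them.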